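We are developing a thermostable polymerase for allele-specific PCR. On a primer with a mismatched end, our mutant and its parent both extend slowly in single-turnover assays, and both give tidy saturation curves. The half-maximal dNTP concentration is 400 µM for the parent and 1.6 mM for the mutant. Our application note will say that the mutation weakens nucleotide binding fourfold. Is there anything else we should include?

That claim needs a binding measurement. In slow mismatch extension, a tidy curve can have its midpoint as much as roughly tenfold above the net Kd. One explanation, so far inferred for only one polymerase and mismatch, is that another nucleotide binds weakly and boosts chemistry. Your mutation could be changing that process with no change in active-site affinity.

Give each enzyme a fingers-domain reporter and verify its activity and fidelity. Obtain the net Kd by equilibrium titration on excess dideoxy-terminated DNA, beginning at a few micromolar and correcting for dilution and inner-filter effects.

Cross-check by stopped-flow at fixed free magnesium. Fit kobs = kclose[dNTP]/(Kground + [dNTP]) + kopen, calculate net Kd = Kground/(1 + kclose/kopen), and verify kopen with a nucleotide trap. Run the normal primer too, because the dideoxy end may create part of any gap.

Then fit fluorescence and product data globally. If an activated branch proves necessary, calculate its share of the flux at your PCR concentration, where it may be small. With your present data, write that Km rose fourfold.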